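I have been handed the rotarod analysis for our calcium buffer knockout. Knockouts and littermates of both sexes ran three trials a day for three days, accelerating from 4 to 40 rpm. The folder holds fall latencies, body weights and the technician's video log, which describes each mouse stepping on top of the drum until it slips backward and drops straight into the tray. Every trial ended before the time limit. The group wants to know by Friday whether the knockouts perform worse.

I will compare fall latencies as usual, by genotype and sex, with trials as repeated measures. That endpoint becomes ambiguous when mice cling and ride around the rod, because a difference in holding on can then pass for poor coordination. In that case I would also need the time of the first passive rotation and a rotation count from each trial. But the log shows these mice walking until they drop. Walking time and total time coincide, so rescoring would add nothing. I will check weights and report the difference with its confidence interval.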